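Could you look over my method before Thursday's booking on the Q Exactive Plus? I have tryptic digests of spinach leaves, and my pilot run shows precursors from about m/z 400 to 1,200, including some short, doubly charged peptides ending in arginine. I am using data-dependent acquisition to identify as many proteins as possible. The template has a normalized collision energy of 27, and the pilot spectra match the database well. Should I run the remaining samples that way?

Yes, keep 27. That setting tends to overshoot when you are maximizing fragment area to quantify selected short, doubly charged, arginine-terminated peptides around m/z 400 to 460. For those, you would search upward from a direct collision energy of 10. Your aim is identification across a whole digest, which needs informative spectra from many lengths and charges, and normalized energy 27 is a sound compromise for that. Run your usual quality control digest, confirm that its identification count is normal, and acquire the leaves with the template unchanged.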